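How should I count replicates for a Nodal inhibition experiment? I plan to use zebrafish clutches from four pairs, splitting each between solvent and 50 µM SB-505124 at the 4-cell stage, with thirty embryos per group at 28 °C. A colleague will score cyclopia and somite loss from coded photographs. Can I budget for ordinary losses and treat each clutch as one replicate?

Best answer. Scorer bias is the usual complaint about visual phenotypes, but your coded photographs deal with it.

Your numbers do depend on embryos surviving a very early treatment, and that tolerance varies among species. Where it is lacking, replicates vanish before they can be scored. Medaka, for example, disintegrate for unknown reasons if given this inhibitor during cleavage, and are instead dosed as blastulae with 7.5 µM to obtain the somite, neural and eye defects.

You are using zebrafish, however, where that restriction doesn't apply and treatment at four cells yields embryos resembling Nodal mutants. Calculate the affected fraction in each half-clutch and compare the halves as four paired replicates. Allow for your normal losses, and keep both the 50 µM dose and the 4-cell start.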